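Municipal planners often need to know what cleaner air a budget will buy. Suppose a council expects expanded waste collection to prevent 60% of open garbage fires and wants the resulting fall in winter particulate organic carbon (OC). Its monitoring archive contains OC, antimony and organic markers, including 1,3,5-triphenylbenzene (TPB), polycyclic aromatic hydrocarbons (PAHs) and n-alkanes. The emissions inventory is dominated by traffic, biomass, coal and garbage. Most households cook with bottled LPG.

The predicted fall in primary OC is 0.60 × S_garbage, assuming the prevented fires are typical. Any error in garbage OC therefore passes straight into the promised benefit.

A chemical mass balance restricted to the inventory's leading sources can overstate that benefit. LPG contributes little OC but may contribute substantially to PAHs. Without it, the solver can enlarge garbage to supply them, accepting a poorer match to TPB. If garbage rises by half, the benefit also rises by half and the cost per unit of improvement appears a third lower. Overall fit statistics may give no warning.

First, put LPG in the base model, substituting a natural gas profile if necessary. Solve C_i = Σ_j F_ij S_j for source OC, S, using measured markers, C, and marker-to-OC ratios, F. Fit TPB together with PAHs, odd and even alkanes and the other source markers. Screen other minor sources by their marker shares, F_ij S_j/C_i.

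Second, identify the species controlling garbage from the modified pseudo-inverse normalized matrix, and test for collinearity. If a source such as brick kilns must be excluded, disclose that its carbon may be unassigned or counted elsewhere.

Third, repeat the calculation with only gas removed and compare all contributions. Weigh residuals, R² and χ² alongside known fuel use. Excess predicted TPB points to inflated garbage, and explaining more of the OC does not establish greater accuracy.

Fourth, vary the garbage and biomass profiles separately, including a smoldering garbage profile and a dung profile if stigmastanol supports it. Check TPB against antimony qualitatively, since only moderate agreement is expected.

Finally, multiply the base garbage estimate and its sensitivity range by 0.60. The size of the gas effect is known only roughly, so the council's range must come from these local runs. The headline forecast should come from the model containing LPG.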